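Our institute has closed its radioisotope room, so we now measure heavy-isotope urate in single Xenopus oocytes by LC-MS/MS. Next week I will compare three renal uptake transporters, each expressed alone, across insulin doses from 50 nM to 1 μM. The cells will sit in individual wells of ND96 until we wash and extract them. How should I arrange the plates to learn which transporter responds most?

Fill the treatment and uptake wells with potassium-free saline: 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, pH 7.4. Whatever your detector, ND96's potassium can flatten a severalfold response through the endogenous insulin receptor and scramble your ranking.

Keep a matching ND96 plate, putting zero-insulin and water-injected cells on both. After blank correction, express each dose's effect as a fold change and as extra picomoles per oocyte, since resting transport may shift differently for each protein. Label every ranking with its saline, as it may not hold in kidney.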